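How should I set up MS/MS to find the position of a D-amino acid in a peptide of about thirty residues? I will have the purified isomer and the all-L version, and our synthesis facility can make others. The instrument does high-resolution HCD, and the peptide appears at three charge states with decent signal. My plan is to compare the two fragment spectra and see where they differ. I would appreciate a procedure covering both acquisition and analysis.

Most people would start with the precursor that gives the most complete fragment ladder. That can lose the answer, because a D-residue changes no masses, and a full ladder need not contain any useful intensity difference. In liraglutide, 4+ reveals single central D-residues as gains in nearby doubly charged y ions. The 3+ precursor gives complete fragments and does not reveal them. Nobody knows why, and whether this carries over to your peptide and instrument needs checking.

1. Have an epimer made with one D-residue at a known central position. Without it, taking the highest charge with good signal is only a guess.

2. Run that epimer and the all-L form at all three charges. Scan collision energy for each, since lower charges usually need more. Include separate all-L runs.

3. Collect 20 repeat spectra per sample. Match b and y ions within 10 ppm, keeping fragment charges separate, and divide each intensity by the sum of all matched fragments.

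4. Subtract the all-L values, test the differences with a t-test, and plot them along the sequence.

5. Find the charge and energy at which a fragment near the known site differs significantly, while staying steady between all-L runs. This is the choice that matters most. Judge by contrast, as the energy with more signal can give less of it.

6. Analyse your unknown the same way. With N residues, a significant gain in y(n) makes residue N − n and the one before it your first candidates. That offset comes from only a few known sites, so confirm against synthetic epimers of both.

Do not take a flat plot as proof of an all-L peptide. Even liraglutide has positions near its ends that give no clear marker, and contamination with the all-L form weakens markers.

If step 5 gives you a working condition, use it. If it gives none, locate the residue by another method.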